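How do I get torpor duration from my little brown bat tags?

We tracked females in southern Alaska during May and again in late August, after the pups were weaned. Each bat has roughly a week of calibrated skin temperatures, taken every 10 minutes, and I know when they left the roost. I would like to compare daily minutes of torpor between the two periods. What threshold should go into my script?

Your females are early-spring and post-lactating bats at a cool site, the likeliest to read cold for days and even at emergence. Thresholds based on modal or pre-emergence temperature could therefore miss much of their torpor. Use each bat's whole-week 80th percentile minus 3°C, so that 34°C gives 31°C. This is an unvalidated rule of thumb, so inspect every trace. The percentile must sit in a truly warm stretch, which needs more than about a fifth of readings to be warm. If a threshold lands in the twenties, report that bat's durations as lower bounds.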